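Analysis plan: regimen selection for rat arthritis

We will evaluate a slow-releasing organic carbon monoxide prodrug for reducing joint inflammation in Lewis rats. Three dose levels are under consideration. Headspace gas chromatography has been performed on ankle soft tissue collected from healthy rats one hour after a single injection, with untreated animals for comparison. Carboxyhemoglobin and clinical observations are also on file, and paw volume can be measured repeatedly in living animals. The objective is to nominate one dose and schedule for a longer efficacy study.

Tissues make CO continually as they break down heme, and headspace analysis collects this native CO together with any supplied by a drug. A slow donor may add only a little at any moment, less than the ordinary spread between animals. An unchanged ankle reading is therefore compatible with a useful dose, and an increase will not be a condition of nomination.

Selection will begin with tolerability and carboxyhemoglobin in healthy rats, used solely to exclude unsafe doses. The remaining doses will enter a two- to four-week pilot in arthritic rats, starting at about six per group. The decisive comparison will be between each dose and an equimolar amount of its CO-depleted product. Once-weekly and three-times-weekly schedules will run together at identical weekly totals.

Paw volume will be recorded blind at least weekly. Over the period of increasing swelling, we will fit log(volume) = a + b×day + c×treatment + d×day×treatment with generalized estimating equations clustered by rat, checking that the trends are approximately linear.

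The smallest worthwhile reduction in swelling will be registered before dosing. We will nominate the lowest tolerated dose that reaches it and has an upper 95% confidence limit for d below zero. Joint histology and a downstream inflammatory marker will be examined for agreement, although the marker will not determine the choice.

Ankle CO will be summarized by mean and SD. Any null result will be accompanied by the required group size, 16×(SD/difference)². For example, a difference of half an SD requires about 64 rats per group, so a small null comparison will not be described as failed delivery.

This reasoning rests on limited experience in mouse cancer models, whose doses and effect sizes may not transfer. We will estimate the background from our own untreated rats and consider tissue CO for future selection only if it is shown to track the reduction in swelling.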